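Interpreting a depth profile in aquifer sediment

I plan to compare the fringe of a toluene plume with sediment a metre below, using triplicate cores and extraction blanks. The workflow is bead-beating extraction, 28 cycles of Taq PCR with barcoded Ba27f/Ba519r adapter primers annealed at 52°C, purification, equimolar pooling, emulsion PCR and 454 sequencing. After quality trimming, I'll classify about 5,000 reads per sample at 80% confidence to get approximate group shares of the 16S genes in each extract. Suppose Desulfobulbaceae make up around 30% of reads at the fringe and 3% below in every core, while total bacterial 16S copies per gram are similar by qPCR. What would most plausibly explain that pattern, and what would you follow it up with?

Let's ask what this PCR relies on. It was developed on clean DNA from cultured bacteria, and assumes enough template, matching primer sites and little inhibition. Sediment can bring inhibitors and low yields, but our similar qPCR totals argue against a large difference between depths, and our blanks check contamination. Desulfobulbaceae are readily lysed Gram-negative cells, generally covered by these primers.

Could uneven amplification or sequencing create the pattern? It might shift a share by roughly twofold, but going from 3% to 30% is a fourteenfold change in odds. We would need that much difference in bias between depths, in every core, under one protocol. That is implausible. Similar totals also mean the rise isn't simply other bacteria disappearing.

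So we most plausibly have a real, roughly tenfold enrichment of Desulfobulbaceae, growing where toluene from the plume meets sulfate from the surrounding water and degrading it by sulfate reduction. We would follow up with fine-scale toluene, sulfate and sulfide profiles, group-specific qPCR, and bssA quantification and sequencing. Since the family also includes sulfide-oxidising cable bacteria, identity alone doesn't prove function, and ¹³C-toluene stable isotope probing with sulfate would test the link directly.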